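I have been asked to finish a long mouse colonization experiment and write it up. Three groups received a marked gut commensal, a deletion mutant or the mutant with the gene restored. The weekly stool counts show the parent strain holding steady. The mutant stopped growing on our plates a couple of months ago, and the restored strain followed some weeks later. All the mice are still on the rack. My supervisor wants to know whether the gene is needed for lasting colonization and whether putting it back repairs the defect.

Above all, I need to keep the stool-negative mice until the common endpoint and culture their gut contents along with everyone else's. Stool only tells me what is being shed. A strain can go unseen for two or three months and still be inside, sometimes at ten to a hundred times the fecal detection limit. The restored strain might even match the parent there. Writing up now could exaggerate the defect and miss a rescue.

I will take a last pellet from each mouse just before necropsy. Then I will collect the contents of the proximal small intestine, ileum, cecum and colon separately, with clean instruments for each, since pooling or carryover could hide a regional defect. Each sample gets weighed, homogenized, diluted and spread on our usual selective agar.

CFU/g is colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Entering one colony gives that sample's detection limit, which will be higher wherever I recover little material.

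Within each segment, I will report loads and the fraction of positive mice, and compare strains by Kruskal–Wallis and Dunn's tests. Rescue needs separate verdicts for shedding duration, internal load and regional distribution. I must not treat a nonsignificant difference as proof of equivalence.

Next I will line up each animal's last pellet with its segments. Where they disagree, I will confirm colony identity, and verified gut positives with blank stool plates become "carriage without detectable shedding." If our resistance marker is on a plasmid, I will check for its loss using a chromosomal marker. A mouse negative throughout gets reported as undetected at those sites and limits.

The evidence for hidden carriage is narrow and its cause is unsettled, so I cannot assume our strain does this. If I cannot get gut samples, I can report only how long shedding was detectable, leaving final carriage and its rescue undetermined.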